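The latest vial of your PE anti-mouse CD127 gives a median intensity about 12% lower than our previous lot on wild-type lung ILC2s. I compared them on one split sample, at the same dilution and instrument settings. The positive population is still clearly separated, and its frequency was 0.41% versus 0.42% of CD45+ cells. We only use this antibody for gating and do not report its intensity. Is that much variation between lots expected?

Yes, a 12% difference in median intensity is within the variation commonly seen between lots of a PE conjugate, and usually reflects small differences in conjugation. Your split sample was the right comparison. With clear separation and frequencies of 0.41% and 0.42%, the two lots are performing equivalently for gating.

You can use the new vial at the same dilution. Run your PE compensation control with the new lot, and check the gate against a fluorescence-minus-one control as usual. Record the lot number with your comparison, and store the vial at 2 to 8°C, protected from light and never frozen.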